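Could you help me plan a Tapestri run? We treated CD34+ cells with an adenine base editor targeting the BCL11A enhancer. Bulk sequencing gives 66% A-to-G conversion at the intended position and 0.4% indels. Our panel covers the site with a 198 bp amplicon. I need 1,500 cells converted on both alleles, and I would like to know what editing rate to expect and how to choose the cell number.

Your edits are substitutions, so the converted allele still gives a 198 bp product. Droplet assays can under-report editing when deletions over about 40 bp shrink an already short amplicon, but your indels are far too rare for that to matter. Expect roughly 66% conversion, and keep your panel.

Run a routine pilot to measure the biallelic fraction and the proportion of cells genotyped, then divide 1,500 by their product. If they were 0.50 and 0.75, for instance, you would need to capture 4,000 cells.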